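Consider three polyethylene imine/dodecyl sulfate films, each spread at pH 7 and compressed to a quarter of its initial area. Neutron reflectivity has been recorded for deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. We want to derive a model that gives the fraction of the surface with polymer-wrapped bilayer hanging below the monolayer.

Reflectivity depends on each layer's thickness and scattering length density, ρ = Σφᵢρᵢ, where φᵢ are component volume fractions and ρᵢ are their scattering length densities, corrected for proton exchange.

Ordinary co-refinement assumes that changing contrast alters only ρᵢ. However, each film assembles from its own isotopic ingredients, which may shift patch formation by a mechanism still unproven. For the bilayer and its attached polymer in contrast c, we must therefore allow ρ(c) = Σφᵢ(c)ρᵢ(c).

Nothing in φ(1) = φ(2) fixes φ(3). Patches covering nearly half the surface can become undetectable with deuterated surfactant on D2O. There, the bilayer almost matches the solvent, so its polymer supplies most of the patch signal. A zero-coverage simulation must consequently remove both layers.

The procedure follows. Simulate each contrast from zero coverage upward. Share all thicknesses and the monolayer's composition, including bound polymer, with equimolar chains and headgroups. Fit both extended volume fractions by contrast, permitting zero, and retain that freedom only if it clearly beats full sharing. Zero means that no extended structures were resolved, which repeat films and ellipsometry can check.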